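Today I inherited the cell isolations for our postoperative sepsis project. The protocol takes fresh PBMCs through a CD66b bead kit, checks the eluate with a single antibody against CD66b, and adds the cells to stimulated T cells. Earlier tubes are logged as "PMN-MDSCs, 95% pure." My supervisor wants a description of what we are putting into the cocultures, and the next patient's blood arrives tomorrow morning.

I should add CD14 to every check, before and after the beads. Septic PBMCs can yield both bright CD66b⁺ granulocytic cells and dim CD66b⁺ CD14⁺CD15⁻ monocytic cells, which resemble M-MDSCs when HLA-DR is low. Our single antibody scores both as pure, and either might suppress T cells.

Tomorrow I will gate live singlets broadly enough to include monocytes, plot CD66b against CD14 and log both percentages, since the evidence is too thin to predict them. Attributing suppression to granulocytes will require sorted CD66b-high CD14⁻ cells. I will relabel the earlier tubes as possibly mixed.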